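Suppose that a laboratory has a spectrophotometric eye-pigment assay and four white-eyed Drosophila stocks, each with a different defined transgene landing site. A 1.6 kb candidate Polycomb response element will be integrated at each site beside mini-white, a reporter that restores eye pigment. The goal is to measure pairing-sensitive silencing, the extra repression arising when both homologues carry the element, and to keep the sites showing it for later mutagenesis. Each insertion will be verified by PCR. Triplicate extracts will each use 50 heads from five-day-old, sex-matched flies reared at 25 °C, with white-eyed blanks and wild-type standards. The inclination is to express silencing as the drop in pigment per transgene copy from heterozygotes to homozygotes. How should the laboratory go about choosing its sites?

Dividing pigment by copy number assumes that, without the element, two copies would make twice as much pigment as one. Mini-white need not behave that way. White is a transporter subunit that supplies pigment precursors, and pigment levels off as other steps become limiting. If a heterozygote at a permissive site makes 60% of wild-type pigment and the homozygote makes 80%, pigment per copy falls from 60 to 40. That reads as 33% silencing without any repression. Diluting the extract cannot fix this, because the ceiling is in the eye, and wild-type standards do not reveal the shape of the dose response.

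The landing site could also supply real pairing-dependent repression. Mini-white is sensitive to neighbouring chromatin, so a nearby endogenous Polycomb element might lighten homozygotes regardless of the candidate. PCR would confirm the insertion without distinguishing these causes, and later mutagenesis would then target a fragment that was never responsible. Both problems vary by site, so comparing the four sites with each other cannot resolve them.

Conversely, a site that nearly extinguishes pigment in heterozygotes leaves no room to see further repression. The white-eyed blanks will expose that case. Age, sex and temperature also affect pigment, but these are matched, and triplicate pools of 50 heads should resolve a substantial difference, so ordinary variation does not worry me.

I am confident that the per-copy drop alone risks selecting the wrong sites, although I cannot say which of these four would mislead. The laboratory should integrate the same reporter without the element at each site and measure its heterozygotes and homozygotes alongside the test flies. It should keep sites where the blank-corrected homozygote-to-heterozygote ratio is reproducibly lower with the element than without it. The best sites for mutagenesis will be those where homozygotes carrying the element have less total pigment than their heterozygotes while control homozygotes get darker, since saturation can flatten an increase but cannot reverse it.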